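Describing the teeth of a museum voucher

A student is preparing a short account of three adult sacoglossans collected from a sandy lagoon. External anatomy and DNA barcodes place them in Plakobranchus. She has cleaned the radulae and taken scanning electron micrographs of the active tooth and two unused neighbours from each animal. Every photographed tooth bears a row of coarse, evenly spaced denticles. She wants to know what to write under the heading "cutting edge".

She should write "denticulate, with coarse, regular denticles" and illustrate a representative tooth. The images in hand are sufficient.

A few neighbouring teeth can mislead when denticles are very fine, as on the blades of some Elysia. Smooth and denticulate teeth may then share a radula, so a small sample can suggest that an animal has no denticles when it carries them elsewhere. Such material calls for electron micrographs of every accessible, fully formed tooth in both limbs.

These animals, however, are Plakobranchus, and their denticles are large and regular. They are easily resolved and plainly present in all three specimens. The description makes no claim of absence that an unexamined tooth could overturn, and photographing the remaining teeth would add little to it.

The ordinary procedure therefore applies. Choose a clean, unbroken tooth whose whole edge is visible, count its denticles, and figure it with a scale bar. Give the voucher number and tooth position in the caption, and state that three teeth were examined per animal.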